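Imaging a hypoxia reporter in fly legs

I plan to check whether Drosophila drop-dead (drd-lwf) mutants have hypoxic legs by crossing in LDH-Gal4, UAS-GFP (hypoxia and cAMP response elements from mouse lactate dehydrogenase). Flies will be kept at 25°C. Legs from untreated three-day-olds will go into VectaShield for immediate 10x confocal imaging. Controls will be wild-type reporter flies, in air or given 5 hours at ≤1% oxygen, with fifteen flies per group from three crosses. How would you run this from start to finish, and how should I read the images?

I first ask what separates mutant from control besides oxygen. Could drd disable the reporter pathway? It would have to nearly abolish induction to hide substantial hypoxia, and I see no good reason to expect that, since Drd is a membrane protein associated with epithelial and cuticular functions, outside the core Sima oxygen-sensing machinery. Putting some mutants through the hypoxia treatment checks this cheaply.

The mutants also move food poorly through the gut, so starvation might affect the cAMP elements. Those mainly cooperate with the hypoxia elements, making strong induction by starvation alone less likely, especially in young flies. I would only pursue it, with starved wild types, if mutants light up.

Then there is timing. GFP needs oxygen to mature, and Gal4 adds a lag, so the five-hour control could look dimmer than its exposure warrants. A few hours back in air should deal with that.

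Since drd is X-linked, I would cross carrier females to reporter males and select mutant sons, comparing them with wild-type males of similar background and identical reporter dosage. I would rear them at 25°C, treat the hypoxia groups on day three, and give all groups the same recovery interval of roughly three to four hours. After brief anaesthesia, I would remove the same leg from each living fly, mount it in VectaShield and immediately collect 10x stacks, with settings fixed below saturation on the positive control. I would measure internal tissue in the same segment, using reporter-free legs of each genotype to identify cuticle autofluorescence, and take one value per fly.

I would expect the design to work. Mutant signal above air controls, in tissues that respond to low oxygen, supports leg hypoxia. Baseline signal, with clear induction in the treated flies, means no sustained hypoxia detectable by this reporter at three days, although mild or later hypoxia remains possible.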